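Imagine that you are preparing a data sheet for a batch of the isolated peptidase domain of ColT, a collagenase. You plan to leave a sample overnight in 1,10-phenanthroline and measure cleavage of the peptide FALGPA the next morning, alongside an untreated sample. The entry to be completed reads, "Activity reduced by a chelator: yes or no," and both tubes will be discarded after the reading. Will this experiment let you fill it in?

Some of you will want to change the reagent, so let's recall when that matters. If you strip this domain overnight and then try to revive it, zinc and calcium together bring activity back after EDTA, but they don't after phenanthroline. Someone using only phenanthroline could dismiss metals that the enzyme needs. Not every lab gets the same outcome, which is why you should try the two chelators side by side whenever your argument rests on recovery.

Now look at our data sheet. It asks whether activity falls, and the tubes then go in the waste. We never need that activity again. Both chelators lower it, and whether the loss could be reversed has no bearing on our answer.

So here is what you do. First, divide the enzyme into equal portions, with replicates. Second, add phenanthroline to one set at 10 mM. Give the other set the same amount of whatever solvent you dissolved it in, so that you don't mistake a solvent effect for inhibition. Third, keep both sets overnight at four degrees, so they age equally. Fourth, bring them to twenty-five degrees and measure initial FALGPA cleavage rates at equal enzyme and substrate concentrations. Include matching blanks without enzyme, and make sure the absorbance is within your instrument's range. Fifth, subtract the blank slopes and divide the treated rate by the control rate. One minus that ratio is the fraction inhibited.

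Don't hold out for a flat trace. This domain keeps substantial activity after either chelator, so you are looking for a drop that clearly exceeds the scatter among your replicates.

You need no second chelator and no metal additions for this job. Run the phenanthroline experiment as planned, and when you see that drop, write "yes."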